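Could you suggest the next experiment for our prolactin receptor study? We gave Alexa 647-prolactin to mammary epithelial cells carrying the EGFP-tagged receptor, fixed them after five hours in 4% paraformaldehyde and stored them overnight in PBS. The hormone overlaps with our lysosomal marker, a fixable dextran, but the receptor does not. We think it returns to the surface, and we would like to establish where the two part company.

Such images arise when receptor leaves, when its tag is digested, or when the tag arrives but goes dark while Alexa 647 keeps glowing. Fixation and overnight PBS do not exclude that last possibility, so test it before pursuing recycling. Expose replicate fixed dishes to 0.25 mg/mL saponin in neutral PBS (20 minutes, room temperature), withholding detergent from others. Photograph both identically in neutral buffer and compare background-corrected EGFP at dextran puncta. Newly visible green demonstrates tag delivery. Keep both groups, since support for this unmasking is slim and persistent acidity remains a hypothesis.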